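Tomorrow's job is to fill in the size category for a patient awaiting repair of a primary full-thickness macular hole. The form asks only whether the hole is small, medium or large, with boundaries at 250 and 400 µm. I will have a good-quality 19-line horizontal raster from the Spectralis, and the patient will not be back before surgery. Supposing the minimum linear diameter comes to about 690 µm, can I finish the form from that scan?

When does this raster mislead? It gives primary holes a diameter about 50 µm smaller on average than a radial scan does, and about one in five ends up in a different group. If I were looking at 235 or 385 µm, I would want a centered radial scan, or would at least flag the hole as possibly larger.

But 690 µm is 290 µm above the top boundary. A larger radial reading would leave the hole in the same category, since there is nothing above large. Even disagreement between readers, which can reach about 60 to 80 µm, would bring it nowhere near 400 µm. The category is all the form needs, so another visit would gain nothing.

I'll read the scan as usual, selecting the line where the hole is widest and measuring its narrowest gap parallel to the pigment epithelium, away from any operculum. If that gives the expected value, I'll note it unadjusted in the chart as a horizontal raster reading, tick "large" and send the form on.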